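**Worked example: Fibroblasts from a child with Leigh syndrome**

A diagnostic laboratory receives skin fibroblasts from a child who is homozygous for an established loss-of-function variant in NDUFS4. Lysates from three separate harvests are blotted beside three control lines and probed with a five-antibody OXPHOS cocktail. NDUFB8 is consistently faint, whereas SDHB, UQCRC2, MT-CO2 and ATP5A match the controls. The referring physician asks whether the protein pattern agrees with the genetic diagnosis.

Interpretation begins with the function of the gene. When a defect lies in the mitoribosome, it threatens every complex containing mtDNA-encoded subunits, and MT-CO2 can nevertheless remain normal in fibroblasts that are deficient in complex IV. In that setting, COX4 and enzyme activity must be checked before a lone fall in NDUFB8 is accepted as an isolated defect.

NDUFS4, however, is a nuclear gene encoding a subunit of complex I itself. Its product is no part of the mitochondrial translation machinery, so the genotype gives no reason to suspect a concealed complex IV defect. The cocktail can be read in the ordinary way.

1. Choose an exposure in which the bands are within the linear range, because saturation conceals differences.
2. Subtract the local background and divide each band's intensity by the total protein signal in its lane.
3. Divide each normalized patient value by the mean of the controls on the same membrane.
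4. Compare the three harvests, accepting a reduction when it falls reproducibly below the control range.
5. Inspect the remaining markers for a general loss of mitochondrial material. Here they are preserved, so the NDUFB8 reduction is selective.

NDUFB8 can fall even though its own gene is intact, because loss of one subunit can impair the assembly and stability of the complex to which both belong. The result therefore fits the genotype, and the laboratory can report: "The complex I marker is reduced and the markers of complexes II to V are preserved, consistent with NDUFS4-related isolated complex I deficiency."

No additional COX4 blot, proteomics or rescue experiment is needed to answer the physician's question. As with any immunoblot, the statement concerns protein abundance in the cells tested. A figure for residual complex I function, if requested, would come from the routine enzyme assay.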